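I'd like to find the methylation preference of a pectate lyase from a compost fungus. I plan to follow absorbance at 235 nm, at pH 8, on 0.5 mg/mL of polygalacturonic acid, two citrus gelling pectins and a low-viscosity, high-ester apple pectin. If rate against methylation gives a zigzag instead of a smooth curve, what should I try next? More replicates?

When you change bottles, you change more than the property on your horizontal axis. If a measurement also responds to a second trait, samples rich in it get credit they haven't earned. Fly biologists meet this when a cell-death inhibitor enlarges gut stem cells, for unknown reasons: bigger cells have more convoluted outlines, so size passes for a shape defect.

Your apple pectin's low viscosity hints at short chains. Some bacterial lyases run faster on shorter pectins, so that point could sit too high and suggest a liking for methyl esters. The evidence is correlational, and for your fungus it's only a suspicion, but extra wells can't settle it.

Chain length can predict activity better than methylation does, so measure each product's number-average molecular weight by size-exclusion chromatography, and verify its methylation. Then compare products of similar size, or expand to about fifteen and fit size and methylation together, with a squared methylation term to allow an optimum.

Methylation also often moves Km much more than Vmax, so a preference can vanish or reverse at another concentration. Take three similarly long pectins, near 0, 55 and 80% methylation, assay them from 0.01 to 2 mg/mL, and compare Km and Vmax/Km.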